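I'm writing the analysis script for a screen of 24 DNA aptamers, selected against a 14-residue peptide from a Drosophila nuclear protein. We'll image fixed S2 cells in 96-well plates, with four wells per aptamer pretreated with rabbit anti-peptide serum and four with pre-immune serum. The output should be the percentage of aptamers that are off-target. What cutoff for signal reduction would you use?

Before choosing a number, look at what would fall below it. Your score measures interference between two reagents, and you want to translate that into the identity of what one of them binds. A probe bound beside the blocker and a probe bound to the wrong molecule can both score zero, and no cutoff or replication will separate them.

Your serum may recognise mainly seven or eight of the fourteen residues, whereas the aptamers were free to pick any stretch. This can happen in tissue staining, though nobody can give you a frequency for your cells. If it happens here, your off-target percentage will be inflated.

Have the script label unblocked aptamers "unresolved", since they may be using a part of the peptide that the serum leaves bare, and give it two more inputs. One is the ratio of qPCR copies recovered from antibody-coated protein A beads with and without peptide. Start with 3 µM peptide and then 1 µM aptamer, washing three times after each. There is no established threshold, so compare replicates with those of a blocked aptamer. The other is the change in staining when 250 nM aptamer is premixed with 12.5 µM recombinant target, with an unrelated aptamer as control. Retain candidates that show both enrichment and selective competition, confirming them by pull-down and blot. Count one as probably off-target only when it fails these tests while the controls work.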